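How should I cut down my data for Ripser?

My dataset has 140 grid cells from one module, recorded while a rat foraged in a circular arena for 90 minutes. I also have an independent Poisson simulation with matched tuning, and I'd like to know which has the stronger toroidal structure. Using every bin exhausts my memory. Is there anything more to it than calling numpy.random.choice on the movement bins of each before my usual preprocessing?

Yes, because that call can pick your winner. Random bins flatter a Poisson torus and badly weaken a recorded one. Keeping the busiest bins tends to flip the advantage.

For each dataset, keep the top 15,000 movement bins by mean activity and, separately, 15,000 random ones. Leave all later settings unchanged. Do likewise for a control simulation whose rates are all multiplied by one rectified cosine sum with mean one, using your spectral peaks (typically around 4 and 8 Hz). It should track the real cells. Present both rankings side by side as your main result.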